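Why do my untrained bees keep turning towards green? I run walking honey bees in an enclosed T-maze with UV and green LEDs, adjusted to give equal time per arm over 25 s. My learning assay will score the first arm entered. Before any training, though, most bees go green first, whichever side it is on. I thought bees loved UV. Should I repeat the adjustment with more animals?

Best answer: Repeating the time match will probably reproduce the bias, because time combines entering with staying. Bees linger in UV, so you dim it until fewer enter. Expect only around a third to pick it first. That explanation is unproven, but you can compare leaving rates with each LED alone.

Since you score first entry, try several intensity ratios, fit the UV-first fraction against log ratio, and verify the 0.5 point on new bees. Plot occupancy each second too. Time will probably now favour UV, so compare it with measured controls.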